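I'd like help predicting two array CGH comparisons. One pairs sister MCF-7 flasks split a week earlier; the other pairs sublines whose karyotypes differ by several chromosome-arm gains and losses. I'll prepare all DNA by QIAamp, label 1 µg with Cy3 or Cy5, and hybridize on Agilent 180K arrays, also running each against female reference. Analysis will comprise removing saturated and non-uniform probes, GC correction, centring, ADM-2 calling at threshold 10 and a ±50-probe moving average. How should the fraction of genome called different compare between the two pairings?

Let's start with what the array sees, which is relative copy number averaged over the cells. MCF-7 is heavily rearranged, so every sample will look very abnormal against female reference, but shared changes cancel in a direct pairing. A week allows only a handful of divisions, far too few for a new clone to be likely to take over either sister flask.

Now suppose we got the wrong answer despite good array quality metrics. One route would be dye or extraction differences creating long, GC-related waves, which ADM-2 could call because small shifts gain significance over many probes. To erase our contrast, those false calls would need to cover hundreds of megabases. With the same extraction method, GC correction and a stringent threshold of 10, that is unlikely. A few small stray calls are more plausible.

The other route would be losing or misplacing real differences in an aneuploid background. MCF-7 is roughly triploid to tetraploid, so a single-copy change gives a log2 ratio of about 0.42 for four copies against three, or 0.32 for five against four. An arm carries thousands of probes, so we would still detect that easily, and a moving average spanning roughly 2 Mb won't blur it away. Centring hides a pure ploidy change, but with only several arms differing, the unchanged majority anchors our baseline.

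We should therefore expect close to zero of the genome to be called different between sister flasks, probably under 1%, and a much larger fraction between sublines. Several arms at roughly 50–100 Mb each would give around 5–15%, with more if there are additional changes that the karyotypes missed. Those calls should form long blocks matching the known gains and losses, and agree with the differences between the two reference profiles.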